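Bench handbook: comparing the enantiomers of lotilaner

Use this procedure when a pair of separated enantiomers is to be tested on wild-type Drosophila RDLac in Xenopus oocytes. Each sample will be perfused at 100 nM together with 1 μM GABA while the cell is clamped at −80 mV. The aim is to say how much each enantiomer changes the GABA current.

1. Keep the first drug pulse apart from all later ones. Active lotilaner lifts that peak by about 30% on average and lowers the second by about 30%, so their mean can make it look inactive.
2. Take an unexposed oocyte for each sample, since a cell has only one first exposure.
3. Deliver five 30-second GABA pulses at one-minute intervals to establish a steady reference.
4. Co-apply for at least two pulses without preincubation, so that onset is visible. Express peaks and 30-second currents relative to baseline pulse five.
5. Check that 100 nM fipronil blocks immediately in separate cells and that the inactive enantiomer averages within about 10% of baseline. Know its chiral purity, because a slight decline could be contamination or desensitization.
6. Average each pulse over about ten cells, because the rise varies widely.

Is this certain to reveal the rise? No, an individual cell may not show it, and other concentrations need their own check. Stay at 100 nM and compare the enantiomers by their mean at each pulse.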